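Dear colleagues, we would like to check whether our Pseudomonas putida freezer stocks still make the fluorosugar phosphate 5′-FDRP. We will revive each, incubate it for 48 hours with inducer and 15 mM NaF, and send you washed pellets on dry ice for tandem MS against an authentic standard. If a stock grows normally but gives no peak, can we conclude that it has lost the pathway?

One might worry that we would look for the wrong peak, but your authentic standard takes care of that.

Our concern is that we would receive only what your collection step catches. Anything that it fails to retain is invisible, however good the detector. River chemists lose metals this way when the charged organic molecules carrying them run through a sorbent cartridge. Your centrifuge similarly catches cells and leaves dissolved compounds behind, so you could get a blank result and destroy a good stock.

Under your conditions, 5′-FDRP is mostly in the medium, and even productive cells contain almost none. Its charge does not guarantee retention, and fluoride-associated membrane damage can go unnoticed in a growth curve. Whether the product leaks or is exported is still open.

Please send the supernatant and wash with each pellet, recording their volumes, and include a pre-fluoride sample and a known producer. We will calibrate in your medium at submicromolar levels and spike pellets to check recovery. Question a stock only if all three fractions are negative while the known producer is positive.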